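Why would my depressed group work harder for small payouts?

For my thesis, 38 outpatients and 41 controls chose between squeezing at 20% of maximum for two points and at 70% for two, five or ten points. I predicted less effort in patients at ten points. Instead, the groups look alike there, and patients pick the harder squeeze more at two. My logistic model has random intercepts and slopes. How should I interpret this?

Look for people who picked hard every single time. If they form a fraction p of a group and the rest choose hard at rate f, the mean is p + (1 − p)f. Suppose f is 0.2 in both groups, while p is 0.3 in patients and 0.1 in controls. You get 44% versus 28% from that imbalance alone. A threefold imbalance is realistic, and it can also cover up a ten-point deficit in the remaining patients. Labs disagree on how general it is, so count yours.

Don't rely on your random effects, since a normal distribution may fit this cluster badly.

Plot everyone's choices against reward, flag always-hard and always-easy people separately, and compare their rates between groups using Fisher's exact test. Refit the identical model without them. Show both fits, with group contrasts and confidence intervals at each payout and for ten minus two, and label the refit as post hoc.

Removal itself lowers the mean more in the group losing more always-hard people, so any emerging deficit describes flexible responders only. Avoid calling the others highly motivated, because the cause is unknown.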